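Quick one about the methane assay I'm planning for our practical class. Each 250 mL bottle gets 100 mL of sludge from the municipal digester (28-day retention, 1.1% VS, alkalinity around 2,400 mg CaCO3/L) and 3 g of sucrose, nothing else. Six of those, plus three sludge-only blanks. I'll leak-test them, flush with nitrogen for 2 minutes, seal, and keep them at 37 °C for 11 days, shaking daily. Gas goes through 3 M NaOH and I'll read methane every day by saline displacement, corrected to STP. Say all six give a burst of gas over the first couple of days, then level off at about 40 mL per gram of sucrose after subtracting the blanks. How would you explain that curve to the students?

I'd have the students start with the expected yield. Sucrose can theoretically give about 390 mL of methane per gram at STP, so 40 mL is only a tenth of that. Since sucrose is readily degradable, something must have stopped the process.

Then compare acid with buffer. Each bottle has 3 g of sugar on 1.1 g of sludge volatile solids, over five times the usual loading. Its alkalinity is about 4.8 milliequivalents, whereas fermenting 8.8 mmol of sucrose could give roughly 18–35 milliequivalents of acid. Fermenters can produce that within a day or two, far faster than the methanogens can remove it. Even partial fermentation would exhaust the buffer, probably taking the pH to around 4–5, where methane production essentially stops.

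There is also the identity of the gas. NaOH removes CO2, but hydrogen passes through and displaces saline just as methane does. Your 120 mL per bottle is about 5.4 mmol, or only 0.3 mol per mol of hexose, which sugar fermentation could easily supply as hydrogen. Much of the burst, possibly most, would therefore not be methane.

I'd explain the curve as an overloaded digester going sour: rapid fermentation releases CO2 and hydrogen, with a little early methane, and then acid shuts the community down. Most of the sugar's energy stays in the liquid as acids, alcohols and perhaps unused sugar, so 40 mL/g is not its methane potential. The students can check this by comparing final pH with the blanks, and by measuring gas composition if you have the equipment.

For a working yield assay, use about 0.3–0.4 g of sucrose per bottle and add roughly 0.3–0.5 g of sodium bicarbonate to all bottles, including blanks. Expect roughly 300–350 mL/g. A couple of 3 g bottles would make a good failure demonstration, provided they vent continuously to the collector, away from flames.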